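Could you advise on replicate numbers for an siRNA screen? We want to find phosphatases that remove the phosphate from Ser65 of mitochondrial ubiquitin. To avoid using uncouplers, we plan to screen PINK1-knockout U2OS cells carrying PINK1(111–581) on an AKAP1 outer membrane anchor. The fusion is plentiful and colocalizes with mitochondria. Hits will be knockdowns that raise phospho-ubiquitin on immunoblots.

First establish that these cells make phospho-ubiquitin, or real phosphatases could all score negative. Anchored PINK1 can be plentiful yet give no detectable phosphorylation, even after depolarization and despite reports of Parkin recruitment. Activity is better predicted by delivery through the TOM complex and an intact helix, starting at Ile111, that packs against the C-terminal extension. Your anchor probably bypasses TOM. Findings vary between labs, so blot your line beside wild type and HSP60-presequence PINK1(111–581), with and without CCCP. If only those controls respond, screen depolarized wild-type cells instead.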